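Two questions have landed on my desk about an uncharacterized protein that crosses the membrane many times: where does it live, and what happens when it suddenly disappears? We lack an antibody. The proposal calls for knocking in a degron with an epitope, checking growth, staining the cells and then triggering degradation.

I need two knock-ins for this. The degron could leave most of the protein stuck partway along its route, and my growth check would still pass if enough got through. I cannot know the odds, since the evidence is sparse.

I will make an otherwise identical line bearing just the small epitope and read the location from its overlap with compartment markers. Then I will compare untreated degron cells, watching for endoplasmic reticulum or Golgi buildup. Any disagreement goes tentatively to the small tag, subject to independent confirmation. Only after that comparison will I use the degron line for depletion.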